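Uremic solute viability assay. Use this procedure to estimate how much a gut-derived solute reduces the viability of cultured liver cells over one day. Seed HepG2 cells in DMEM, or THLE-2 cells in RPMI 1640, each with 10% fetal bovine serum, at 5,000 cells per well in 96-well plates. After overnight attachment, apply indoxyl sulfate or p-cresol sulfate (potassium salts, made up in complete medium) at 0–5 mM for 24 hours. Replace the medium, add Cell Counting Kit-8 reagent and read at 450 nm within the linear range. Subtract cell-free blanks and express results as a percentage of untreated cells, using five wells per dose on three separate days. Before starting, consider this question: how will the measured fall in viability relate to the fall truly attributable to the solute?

The treated wells receive potassium as well as the organic anion, so the counterion could contribute to any fall. At the top dose, potassium rises from roughly 5 to 10 mM, and osmolality rises by about 10 mOsm/kg on a background near 300. Appreciable injury to these non-excitable cells over one day would generally require several tens of millimolar extra potassium or a much larger osmotic shift. The salt contribution should therefore be negligible.

A second possibility is that the solute or its oxidation products react with the tetrazolium reagent or absorb at 450 nm, hiding some toxicity. Replacing the medium first removes nearly all extracellular compound, however, and these sulfate conjugates are poor reductants, so the residue should contribute little beside the cellular signal.

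The measured fall should therefore closely match the fall attributable to the solute in each cell line, within ordinary assay scatter, and the procedure can be run as written. As usual with this reagent, viability means the metabolic activity of the surviving population relative to untreated cells, which includes slowed growth as well as death, at the stated total concentration in 10% serum.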